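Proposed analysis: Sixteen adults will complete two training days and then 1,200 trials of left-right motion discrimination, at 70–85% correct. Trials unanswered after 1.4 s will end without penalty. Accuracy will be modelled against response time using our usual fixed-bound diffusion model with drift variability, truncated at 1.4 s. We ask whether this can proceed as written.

Review: Truncation treats the time limit as invisible to participants, yet they will have had two days to learn it. A limit that is known can reshape decisions as well as interrupt them, probably by making people progressively less exacting. Your model would then flatten above chance and could overstate accuracy at 1.4 s by some 20 points.

Please revise first. Even without penalties, people can miss almost no trials while their accuracy falls gradually to roughly 50% at the deadline, easy conditions included. Support across laboratories is uneven, so test for this. Report omissions per participant and condition, and estimate deadline accuracy from a piecewise logistic fit to single trials. Add a rival model with collapsing bounds of freely estimated shape, retaining drift variability, and judge both on predicted omissions and late accuracy as well as BIC.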